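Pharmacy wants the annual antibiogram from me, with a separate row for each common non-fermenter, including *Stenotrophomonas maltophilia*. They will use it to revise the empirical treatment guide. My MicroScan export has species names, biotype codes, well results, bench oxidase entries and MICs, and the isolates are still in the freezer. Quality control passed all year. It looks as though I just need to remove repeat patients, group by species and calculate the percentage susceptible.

Those rows depend on the names, so I need to check them first. Certain oxidase products can read *S. maltophilia* as positive, and that entry is enough for MicroScan to call it another non-fermenter. Its MICs would then land in the wrong row, under the wrong breakpoints. A year of passing *P. aeruginosa* and *E. coli* controls cannot exclude this.

I'll run our product and a competitor's on those controls and at least ten independently confirmed *S. maltophilia*, using shared overnight blood agar cultures and the stated reading times. Choosing only isolates that MicroScan named could hide the problem. Whichever product reads the species negative and still detects the positive control will decide conflicts.

If ours gives unexpected positives, I'll retest the stored oxidase-positive non-fermenters with the competitor's, log both readings and recalculate with the original wells. A switch to *S. maltophilia* at 85% or more points to the oxidase entry. Anything positive with both stays positive.

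This effect is only lightly documented, so I'll note our disagreement rate, products, lots and changed names. Then I can build the table.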